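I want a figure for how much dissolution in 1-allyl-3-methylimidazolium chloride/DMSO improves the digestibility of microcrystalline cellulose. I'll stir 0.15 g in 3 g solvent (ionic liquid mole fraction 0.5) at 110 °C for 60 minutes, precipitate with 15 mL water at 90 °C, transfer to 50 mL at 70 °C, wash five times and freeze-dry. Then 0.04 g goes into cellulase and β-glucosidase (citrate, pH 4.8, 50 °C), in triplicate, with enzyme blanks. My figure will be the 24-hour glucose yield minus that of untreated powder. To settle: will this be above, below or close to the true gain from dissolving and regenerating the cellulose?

Let's follow the cellulose through. We have about 5% by weight in a solvent that is roughly two-thirds ionic liquid by mass. With dry materials, an hour at 110 °C should dissolve it, and we can check that the solution clears. DMSO mainly lowers the viscosity, and any modest chain shortening belongs to the treatment we are measuring.

Next comes hot water, which the untreated powder never sees. Could that produce the gain by itself? Hydrothermal pretreatment generally needs around 160–220 °C under pressure, and works largely by removing hemicellulose and redistributing lignin. Microcrystalline cellulose has almost none of either, and has already survived hot acid during manufacture. Water at 70–90 °C will barely alter its crystals. It may influence how the dissolved chains repack, but that is part of regeneration.

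What about solvent carried into the assay? This ionic liquid inhibits cellulase, and any residue would also be weighed as cellulose, both lowering our yield. We would need residue amounting to several percent of the dried solid for the weighing error to matter, and generally more for appreciable inhibition. Both solvents are very water-soluble, so two baths and five washes should leave much less, provided we break up any gel lumps.

Finally, drying can close the pores that regeneration opened. That is serious with oven drying, but freeze-drying preserves much of the accessibility and does not restore the native cellulose I lattice. We might lose a little relative to never-dried gel, but should retain most of the advantage.

So we should expect a clearly positive figure, close to the true gain, with any small bias more likely downward. We can run it as planned, express both yields on dry mass using 1.11 g glucose per gram of cellulose, and report the difference as the 24-hour gain for regenerated, freeze-dried material at this enzyme loading.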